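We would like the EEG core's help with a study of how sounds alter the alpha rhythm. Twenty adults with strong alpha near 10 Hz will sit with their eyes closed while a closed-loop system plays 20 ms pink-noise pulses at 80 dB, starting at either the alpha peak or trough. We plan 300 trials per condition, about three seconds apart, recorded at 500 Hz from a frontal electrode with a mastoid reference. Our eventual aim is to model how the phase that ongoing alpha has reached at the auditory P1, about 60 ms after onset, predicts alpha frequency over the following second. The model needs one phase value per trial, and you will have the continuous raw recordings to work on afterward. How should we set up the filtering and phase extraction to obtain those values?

Why not simply apply a zero-phase alpha filter and read the Hilbert phase at 60 ms? Strong alpha and 500 Hz sampling favor it, and continuous recordings remove epoch edges. But both operations draw on later samples. My phase estimate would contain part of the following second, whose frequency it is supposed to predict, and could manufacture the relationship.

What else would leak in? An 80 dB pulse evokes a frontal P1, N1 and P2 with energy in the alpha band, which could pull the estimate toward the phase of the evoked response. The method could look excellent on silent stretches and still fail on stimulated trials.

Would a causal filter ending at 60 ms solve this? It excludes the future, but still admits early evoked activity and any postauricular muscle reflex at the mastoid. Subtracting the average response assumes that it is the same on every trial, which is doubtful when phase dependence is the question.

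Can I forecast from before the sound instead? At 10 Hz, 60 ms is 10 × 0.060 = 0.6 cycles, and a 1 Hz frequency error costs 1 × 0.060 × 360 = 21.6 degrees. That is tolerable for conditions half a cycle apart.

I would therefore cut out the second of raw data ending just before each onset, estimate its final phase with an endpoint-corrected Hilbert transform centered on that person's alpha frequency, and advance it by 360 × frequency × 0.060 degrees. This estimates the phase alpha would have reached undisturbed.

What would I check? I would run the whole analysis on sham peak and trough triggers in silent stretches, measuring both forecast error and any phase-frequency relationship that arises without sound. I expect errors of a few tens of degrees and am fairly confident that will suffice for your model.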